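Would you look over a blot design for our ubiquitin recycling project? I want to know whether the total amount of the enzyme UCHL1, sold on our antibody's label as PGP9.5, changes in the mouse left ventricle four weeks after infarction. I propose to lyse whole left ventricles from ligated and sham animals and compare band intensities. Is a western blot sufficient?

Yes. This band misleads when it is taken as a measure of innervation, since cardiomyocytes make most of the protein in mouse myocardium. You are asking about the total enzyme, so every cell's contribution belongs in the answer, and there is no need to measure fibers.

Dissect all ventricles alike, put sham and ligated samples on the same membrane, and keep detection within its linear range. Normalize each band to total lane protein, treating each mouse as one replicate. Run the blot as proposed and report total left ventricular UCHL1.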